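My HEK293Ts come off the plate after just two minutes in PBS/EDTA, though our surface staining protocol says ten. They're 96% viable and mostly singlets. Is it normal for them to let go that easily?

Yes, that's normal. HEK293Ts attach weakly and often lift within a couple of minutes in EDTA, and ten minutes is a generous allowance that also covers stickier lines. With 96% viability and mostly singlets, you have a good suspension for staining.

Collect them as soon as they let go, and keep the timing similar across samples. Just add any wash before the EDTA gently down the side of the well, since they can come off in plain PBS too and end up in the aspirator.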